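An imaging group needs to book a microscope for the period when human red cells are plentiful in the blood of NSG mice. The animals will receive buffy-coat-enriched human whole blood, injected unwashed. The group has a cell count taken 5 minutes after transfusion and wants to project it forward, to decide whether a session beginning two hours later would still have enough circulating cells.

Let C be the circulating count at 5 minutes, when part of the dose is already sequestered. If R cells subsequently return and L leave, the normalized count is (C + R − L)/C. A simple decay projection omits R. With this preparation, return apparently outweighs loss early on, so the ratio tends to exceed one over 2–4 hours, without dipping first. A session at two hours is therefore reasonable, whereas the next day is too late. Confirm with a pilot bleed, since the rise is variable and thinly documented.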